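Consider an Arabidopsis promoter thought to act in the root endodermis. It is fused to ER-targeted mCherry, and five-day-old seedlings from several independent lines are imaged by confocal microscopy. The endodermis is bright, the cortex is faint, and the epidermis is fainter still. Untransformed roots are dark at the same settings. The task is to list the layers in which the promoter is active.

Assign expression only to layers whose fluorescence is clearly in the ER. Take thin, high-magnification sections through the nuclei of each layer, setting the exposure for the faint cells. A network with a ring around a dark nucleus indicates expression, unless the protein was inherited through division. Filled nuclei and cytoplasm indicate free mCherry. Haze that ignores cell boundaries suggests optical spillover.

Simply listing the red layers can overstate the domain. Some product of the construct may never enter the ER, and at about 27 kDa it passes readily through plasmodesmata. The resulting halo resembles weak transcription. Independent lines reproduce it because they share the construct, while untransformed roots test only autofluorescence.

If the cortex and epidermis contain only free signal that fades with distance, report them as probably receiving mobile protein, with weak expression not excluded. The mobile fraction has not been quantified, so no intensity cutoff is available. Confirm the boundary by RNA in situ hybridization, or with ER-targeted CFP under the same promoter at comparable sensitivity.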